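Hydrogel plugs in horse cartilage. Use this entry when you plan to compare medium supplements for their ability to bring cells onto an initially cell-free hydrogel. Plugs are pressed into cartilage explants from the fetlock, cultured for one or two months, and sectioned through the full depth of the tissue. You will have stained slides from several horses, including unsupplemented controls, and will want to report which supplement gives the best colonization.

Each count comes from living tissue that has itself spent weeks changing in culture. In some cartilage cultures, the more eroded controls also carry more implant cells.

1. Fix fresh cartilage, so that you have a baseline surface.
2. Record erosion (0, smooth, to 3, surface lost) beside every count, using coded slides to prevent bias.
3. Check whether the two rise together within each supplement and harvest, since findings vary between laboratories.
4. Leave counts uncorrected, as adjustment could conceal real inhibition.
5. Wherever groups differ in erosion, interpret both readouts together before recommending a supplement.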